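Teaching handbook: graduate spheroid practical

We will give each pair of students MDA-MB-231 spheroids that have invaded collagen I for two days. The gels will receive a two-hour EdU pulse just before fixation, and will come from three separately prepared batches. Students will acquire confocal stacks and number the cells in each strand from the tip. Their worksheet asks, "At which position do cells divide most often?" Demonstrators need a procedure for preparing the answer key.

The worksheet asks about division, but EdU marks synthesis. In these strands, cells drift forward during G2, so sparsely labeled leaders can divide most.

1. Add phospho-histone H3 staining, because it identifies mitosis directly.
2. Calculate both markers' positive fractions by rank, combining class counts within each batch because mitoses are rare.
3. Compare the profiles before writing the key, because different labs get different results.
4. If they match, accept EdU as a proxy. If they disagree, take the answer from phospho-histone H3, since it shows where cells are dividing.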